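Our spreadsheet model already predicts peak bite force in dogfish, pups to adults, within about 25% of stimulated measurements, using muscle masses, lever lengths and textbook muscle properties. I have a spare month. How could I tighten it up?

I'd spend the month replacing the textbook muscle values with dogfish measurements, starting with architecture. Within 25% is already respectable, so first check the repeatability of your stimulated bites, which limits how much improvement you can show.

1. Spend two days plotting log(predicted/measured) against log body length. A constant offset suggests muscle stress, a trend suggests growth changes in architecture or leverage, and patternless scatter suggests measurement noise.

2. Give two weeks to dissecting ten or so animals from pups to adults, concentrating on the quadratomandibularis. Measure pennation and about ten fascicle lengths per division, then calculate cross-sectional area as mass times the cosine of pennation, divided by the product of fascicle length and density (1.06 g/cm³). Use unfixed tissue at a consistent gape, since fixation and jaw position both alter length.

3. Use the third week to measure perpendicular moment arms at the gape and tooth position used during stimulation. Scaled photographs will do.

4. Finally, fit a single muscle stress value and test it by leaving out one animal at a time, keeping only changes that improve those predictions.

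If errors still track size or gape, stimulate a few pups and adults at several opening angles to find where each group's force peaks. That angle may or may not shift as dogfish grow, but if it does, correcting all sizes with one force-angle curve could worsen the size trend.

Without specimens, do the first and last steps, adding a size term if needed. If the errors already match the scatter between repeat bites, write it up as it stands.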